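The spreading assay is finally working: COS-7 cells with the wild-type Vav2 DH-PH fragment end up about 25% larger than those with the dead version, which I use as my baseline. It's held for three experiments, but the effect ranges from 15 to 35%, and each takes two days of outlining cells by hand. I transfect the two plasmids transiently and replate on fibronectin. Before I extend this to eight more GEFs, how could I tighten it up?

I'd automate the outlining and control for expression in each cell, since variable transient expression is the likeliest source of scatter. That said, 15 to 35% is respectable agreement for spreading.

1. Stain with phalloidin and DAPI, then segment with CellProfiler, or Cellpose if the edges are difficult. Validate against your hand outlines, checking that thin lamellae are captured.
2. Give every construct the same fluorescent tag and analyse cells within one expression window, using fixed exposures. Untransfected neighbours provide an internal reference.
3. Standardise replating, for example 24 hours after transfection, with 30 minutes in serum-free suspension before seeding sparsely on 10 µg/ml fibronectin. Compare 15, 30 and 60 minutes once, then fix at exactly the best time.
4. Add a tag-only baseline, and include the Vav2 pair in every run. Myosin II can bind and inhibit GEFs through their DH domains, so even a dead fragment may free endogenous GEFs and alter spreading. This may not hold in every cell type, so check dead Vav2 against tag alone in your COS-7 cells before scaling up.
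5. Measure 100 to 200 cells per condition across duplicate wells, in three or four independent experiments, comparing medians within each day.

Glass-bottomed 96-well plates would let you run all eight GEFs together. Record shape as well as area, since Cdc42 GEFs may mainly produce filopodia and RhoA GEFs may shrink cells. I'd only make inducible stable lines if expression remains too uneven to match.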